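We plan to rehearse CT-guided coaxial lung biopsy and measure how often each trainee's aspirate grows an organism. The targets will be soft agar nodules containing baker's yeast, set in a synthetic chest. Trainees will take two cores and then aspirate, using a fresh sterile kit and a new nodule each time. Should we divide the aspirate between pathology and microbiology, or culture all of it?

Carryover between trainees is the obvious concern, but fresh kits and nodules take care of that.

The other thing I notice is that one option gives an entire sample to a single test. That can lose diagnoses when the sample holds evidence that its companion has missed. In patients, fixing part of the post-core aspirate as a cell block reveals some cancers absent from the core report, although nobody knows exactly why.

For that benefit to arise, there must be some possibility of tumour in the target. Yours are made of agar and yeast, so pathology has no cancer to recover, and dividing the fluid would only reduce what you culture.

Take your second option. After the cores, attach a 10 mL syringe to the introducer, aspirate before withdrawing, and send everything for culture, sterile and unfixed.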